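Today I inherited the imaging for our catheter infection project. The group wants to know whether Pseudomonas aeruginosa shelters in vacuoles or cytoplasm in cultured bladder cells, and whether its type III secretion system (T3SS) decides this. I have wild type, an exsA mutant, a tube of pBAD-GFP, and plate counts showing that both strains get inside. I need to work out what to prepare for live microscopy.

A fluorescent label can change where bacteria go. Switching on pBAD-GFP with arabinose can dampen secretion and spread, so my wild type might mimic the vacuolar mutant. I will therefore give it a T3SS-promoter GFP reporter and induce only the mutant, which cannot express that reporter. I will miss T3SS-off wild-type bacteria and must say so. Since the evidence comes from just one background and construct, I will first try both wild-type labels in bladder cells and check on a gel whether induction lowers secretion.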